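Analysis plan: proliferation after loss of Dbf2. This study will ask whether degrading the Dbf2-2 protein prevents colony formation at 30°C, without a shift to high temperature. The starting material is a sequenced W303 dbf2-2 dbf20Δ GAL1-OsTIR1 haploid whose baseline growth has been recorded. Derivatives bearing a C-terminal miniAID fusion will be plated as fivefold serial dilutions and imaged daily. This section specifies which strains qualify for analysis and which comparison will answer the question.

Eligible clones must have received sequence-confirmed CDC14-TAB6-1 before 3×miniAID tagging and must retain the dbf2-2 mutations. Without this dominant downstream bypass, the fusion is lethal even when uninduced, and reducing it to one repeat does not restore viability. Colonies from direct tagging will therefore be excluded as probably mistargeted or suppressed. The primary comparison will be tagged clones against their untagged, bypass-carrying parent on YPD, galactose, and galactose plus auxin. Growth failure confined to tagged clones on the last medium will count as degradation-dependent, though not as proof of complete depletion.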